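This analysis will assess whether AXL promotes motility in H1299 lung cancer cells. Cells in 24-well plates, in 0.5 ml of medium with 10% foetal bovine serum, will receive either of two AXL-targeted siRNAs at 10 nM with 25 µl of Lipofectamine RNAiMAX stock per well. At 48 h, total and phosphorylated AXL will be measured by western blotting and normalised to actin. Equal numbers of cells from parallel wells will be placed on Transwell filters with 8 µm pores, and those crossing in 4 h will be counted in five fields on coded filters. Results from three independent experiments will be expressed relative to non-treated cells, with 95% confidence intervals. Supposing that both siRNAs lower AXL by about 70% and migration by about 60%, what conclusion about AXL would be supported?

Two siRNAs agreeing would normally reassure me about sequence-specific off-targets, but they share a delivery reagent, so I should check its dose. A 24-well transfection usually takes roughly 1 to 1.5 µl of RNAiMAX. Here it is 25 µl of stock, about twenty times as much and around 5% of the medium, for just 5 pmol of siRNA. Most of that cationic lipid would be surplus.

At a normal dose, I would not expect transfection alone to cut migration by 60%. At this dose for 48 hours, I expect substantial membrane damage, rounding and death, even with serum present. Loading equal numbers does not make the survivors as fit as untreated cells, and injured cells could easily lose that much movement in a four-hour assay. The AXL decrease may well include real silencing, but stress can also promote receptor shedding or loss, which actin normalisation cannot distinguish.

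I would therefore draw no conclusion that AXL promotes motility, because lipid toxicity could explain the whole migration effect with both siRNAs. I would check whether 25 µl was meant to be diluted reagent, then repeat with about 1 to 1.5 µl of stock, comparing against non-targeting siRNA and lipid-only controls and confirming viability at loading.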